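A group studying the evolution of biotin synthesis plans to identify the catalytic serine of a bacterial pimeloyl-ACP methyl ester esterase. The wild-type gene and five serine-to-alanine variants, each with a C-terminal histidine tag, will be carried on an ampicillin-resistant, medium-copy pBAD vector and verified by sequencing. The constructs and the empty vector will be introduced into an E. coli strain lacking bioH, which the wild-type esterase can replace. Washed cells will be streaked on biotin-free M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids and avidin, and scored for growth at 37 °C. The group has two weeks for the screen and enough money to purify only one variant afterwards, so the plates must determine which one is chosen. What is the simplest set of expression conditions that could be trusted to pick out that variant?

What must the plates distinguish? I need the variant lacking the nucleophile to fail while the other four grow. The obvious choice is 0.2% arabinose, but would growth then reflect activity?

Not necessarily. E. coli needs only hundreds to a few thousand biotin molecules per cell, so very little esterase activity suffices. Replacing the serine cuts catalysis enormously, but the remaining binding site and oxyanion hole may still assist slow hydrolysis by water. Strong induction from a medium-copy plasmid could turn that trickle into growth, making all five variants look functional. Overproduction could also slow the growth of an active variant.

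Would there be enough enzyme without arabinose? Probably. The promoter leaks slightly, and glycerol does not impose glucose's catabolite repression. A few efficient enzyme molecules should meet so small a demand, whereas a few crippled ones should not.

Could low expression mislead me in the other direction? Yes, a destabilized noncatalytic variant might also fail, or the wild type might be too poorly translated. Modest induction should rescue those more readily than it rescues the nucleophile mutant, and an extra plate costs no time.

Could stray biotin or the tag confuse matters? Washing, vitamin-free Casamino acids and avidin deal with carryover, and the empty vector reveals any background. The tagged wild type tests the tag, while avidin also limits biotin cross-feeding between streaks.

What would I do, then? I would use the stated glycerol agar with no arabinose as the deciding condition, scoring single colonies daily for three days. My one precaution would be a parallel plate with 0.002% arabinose, consulted if the wild type or several variants fail uninduced. Purify the variant that resembles the empty vector at the lowest expression supporting the others. I am fairly confident that the uninduced plate will identify it, although rescue by overexpression remains a possibility rather than a certainty.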